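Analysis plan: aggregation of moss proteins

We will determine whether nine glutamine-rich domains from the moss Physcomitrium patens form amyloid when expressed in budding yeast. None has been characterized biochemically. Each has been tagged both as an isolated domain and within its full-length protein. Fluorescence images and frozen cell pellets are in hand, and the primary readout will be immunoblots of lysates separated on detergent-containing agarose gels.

The customary criterion is a high-molecular-weight smear that appears in unheated SDS and collapses on boiling. This would exclude the most resistant amyloids, which may dissolve incompletely or enter the gel only once boiled. We will therefore accept a polymer smear under either treatment as evidence of amyloid.

Each construct will be tested separately, since length may alter gel entry. Lysates will be cleared at 1,600 g for 10 minutes to retain large aggregates, then brought to 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol. One half will spend 7 minutes at room temperature, preserving heat-sensitive polymers, and the other 7 minutes in boiling water. Pairs will run adjacently on 1.8% agarose with 0.1% SDS, with soluble and heat-sensitive amyloid controls. Transfers will include the wells.

Once collapse of the amyloid control confirms adequate heating, we will classify each pair:

- A smear lost on boiling will be scored as conventional amyloid.
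- A smear remaining after boiling will be scored as heat-resistant amyloid.
- A smear exclusive to the boiled half will also be scored as heat-resistant amyloid, whether its partner shows monomer, well signal or nothing.
- Monomer alone in both halves will mean none was detected, which leaves liquid condensates possible.
- Pairs without migrating protein will remain unscored pending checks of expression, clearing losses and transfer.

Evidence for boiling-dependent entry is limited, and its frequency is unknown. Because detergent resistance does not establish structure, we will examine positives in cells for assemblies that both stain with thioflavin T and survive 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent. Survival alone could reflect a gel-like condensate. Negatives will be reported only for our strain and expression conditions, since nucleation may require a resident prion.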